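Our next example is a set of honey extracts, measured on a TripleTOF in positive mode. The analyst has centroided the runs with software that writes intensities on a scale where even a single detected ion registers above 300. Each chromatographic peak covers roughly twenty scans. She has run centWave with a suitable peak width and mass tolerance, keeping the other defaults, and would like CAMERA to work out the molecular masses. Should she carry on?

Yes, she should. You may remember that TripleTOF files often report such small numbers that centWave's default prefilter, which requires three scans reaching 100, removes weak adducts and fragments. That leaves protonated ions without the partners CAMERA needs to calculate a mass. But look at her scale. The faintest possible signal already exceeds 100, and her peaks have plenty of scans. What counts is the number written in the file, whichever instrument produced it. So she keeps the default, groups her features, and annotates them in the ordinary way.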